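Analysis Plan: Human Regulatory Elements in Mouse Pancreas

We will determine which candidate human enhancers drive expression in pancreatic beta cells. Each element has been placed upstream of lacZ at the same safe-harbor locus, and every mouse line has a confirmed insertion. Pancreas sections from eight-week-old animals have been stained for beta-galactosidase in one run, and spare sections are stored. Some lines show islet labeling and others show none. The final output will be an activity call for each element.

Only the reporter has been stained, so nothing establishes that unlabeled lines retain normal beta cells. Cell loss or altered identity could mimic inactivity despite correct targeting and positive companion lines. We will therefore co-stain their spare sections for insulin and beta-galactosidase beside an age-matched expressing line. Reporter in insulin-positive cells will count as active. We will record no detectable activity only where insulin staining is normal and reporter is absent. Lines lacking both signals, with staining controls working, will be reported separately as inconclusive and kept in the total tested.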